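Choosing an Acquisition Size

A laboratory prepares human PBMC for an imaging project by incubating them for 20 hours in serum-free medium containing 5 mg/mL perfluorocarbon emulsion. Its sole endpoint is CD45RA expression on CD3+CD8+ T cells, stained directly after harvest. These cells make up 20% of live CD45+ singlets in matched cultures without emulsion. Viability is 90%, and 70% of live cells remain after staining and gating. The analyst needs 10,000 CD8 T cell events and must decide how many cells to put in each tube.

Calculate the sample size from the unlabeled frequency, and add an ordinary margin of about twofold.

A much larger allowance is needed when an assay counts or depends on monocytes. After overnight perfluorocarbon labeling, the measured CD11b+CD14+ fraction can fall to around a tenth of its unlabeled value or less while viability stays high, possibly because the cells stick to the vessel or lose surface CD14. Here, however, the endpoint is a lymphocyte population stained straight from harvest, and no step requires monocytes. Lymphocyte frequencies generally shift only modestly, so the standard procedure is appropriate.

1. Take the baseline from unlabeled cells that were cultured and harvested in the same way. In this example, the fraction is 0.20.
2. Divide the target count by the baseline. Recording 10,000 CD8 T cells requires about 10,000 / 0.20, or 50,000, live CD45+ singlets.
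3. Correct for dead cells and handling. The minimum input is 50,000 / (0.90 × 0.70), or approximately 80,000 cells.
4. Apply the routine margin for donor variation and counting error. Doubling the minimum gives 160,000 cells per tube.
5. Gate on singlets, live cells, CD45, CD3 and CD8, and set acquisition to end when the last gate contains 10,000 events.
6. Compare the first labeled samples with their unlabeled partners to confirm that the CD8 frequency lies within the margin, and adjust the input if necessary.

Applying the monocyte planning factor of 0.05 would raise the requirement to a million live events, consuming twenty times the cells and instrument time for a target that is already met. The calculation would need revisiting if the laboratory later added a monocyte endpoint or an assay that relied on monocytes to present antigen.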